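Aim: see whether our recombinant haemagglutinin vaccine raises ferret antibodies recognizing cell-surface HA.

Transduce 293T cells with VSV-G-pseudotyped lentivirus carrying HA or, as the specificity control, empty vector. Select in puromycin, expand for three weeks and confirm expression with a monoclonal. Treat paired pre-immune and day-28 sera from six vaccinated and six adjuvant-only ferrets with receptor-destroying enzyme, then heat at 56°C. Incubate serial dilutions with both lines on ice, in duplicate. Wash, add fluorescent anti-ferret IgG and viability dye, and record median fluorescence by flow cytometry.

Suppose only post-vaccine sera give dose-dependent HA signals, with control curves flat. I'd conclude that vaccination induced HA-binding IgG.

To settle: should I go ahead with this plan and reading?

For this pattern to fool us, something other than HA antibody would have to appear only after vaccination, bind only the HA line and be detected as ferret IgG. We can work through what might meet all three conditions.

HA binds sialic acid, so it could capture serum glycoproteins, including IgG, without being recognized as an antigen. Empty-vector cells would not reveal that. However, receptor-destroying enzyme removes the relevant sialic acids, and residual capture should also appear with pre-immune or adjuvant-only sera. Leftover enzyme might alter the cell surface, but the sera are heated, staining is on ice, and every group receives the same treatment.

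Antibodies against contaminants from vaccine production are another candidate, because adjuvant-only animals would lack them. Those should bind both 293T lines, however, and the control curves are flat. Both lines have also undergone transduction and puromycin selection. Residual VSV-G should be negligible after three weeks of expansion, and a recombinant HA protein vaccine gives no reason to expect antibodies against it. An exposed tag or trimerization domain shared by vaccine and cellular HA could escape these controls, but none is described, and membrane-anchored HA needs no added trimerization domain.

Loss of expression during culture would mainly threaten a negative result, and the monoclonal check addresses it. The viability dye excludes sticky dead cells and their exposed internal proteins, while the cold limits uptake, so the signal should come from the surface. Direct binding by the secondary antibody would not track vaccination or serum dilution.

I would go ahead as planned. With the stated pattern, the risk of a misleading positive is low, and I would be quite confident that vaccination induced IgG recognizing cell-surface HA. That conclusion rightly concerns binding, leaving neutralization and protection open.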